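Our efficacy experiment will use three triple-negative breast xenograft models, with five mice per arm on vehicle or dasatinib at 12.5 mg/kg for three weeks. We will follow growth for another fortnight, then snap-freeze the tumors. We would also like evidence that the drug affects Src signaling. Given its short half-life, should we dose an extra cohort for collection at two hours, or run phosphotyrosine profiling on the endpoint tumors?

Best answer: Your choice turns on using the kinetics of one dose to predict the aftermath of many. Those kinetics tell you when the plasma empties, but they can badly underestimate how long repeatedly treated tissue stays changed. Here they would persuade you that two weeks erases everything, so you would write off thirty useful tumors and spend more mice.

After this regimen, Src family kinases and their substrates can remain less phosphorylated for one to three weeks, even in tumors that regrow. Nobody knows why, and the evidence is too narrow to promise an effect size.

Profile the endpoint tumors first, expecting a decrease. Use isobaric tags, followed by phosphotyrosine antibody and metal affinity enrichment. Take loading corrections from the channel medians of the immunoprecipitation supernatant, because centering the phosphopeptides could remove the very drop you want to see. Calculate log2(treated / mean vehicle) for each site within each model, test across models with Benjamini–Hochberg correction, and confirm the direction in all three. Tensin, CDCP1 and protein kinase C delta should fall with the kinases, as should DDR1 and ephrin receptors. Save the extra cohort, with timed collections and tumor drug measurements, for asking whether any decrease reflects continued direct inhibition.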